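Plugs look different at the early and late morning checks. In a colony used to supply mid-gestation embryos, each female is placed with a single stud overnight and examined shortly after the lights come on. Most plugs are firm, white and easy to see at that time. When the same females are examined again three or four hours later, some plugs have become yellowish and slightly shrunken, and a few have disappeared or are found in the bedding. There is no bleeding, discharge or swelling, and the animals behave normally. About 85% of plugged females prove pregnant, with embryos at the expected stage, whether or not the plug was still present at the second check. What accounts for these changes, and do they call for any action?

These are the normal changes of an ageing copulatory plug, and they need no treatment or change in breeding practice. The plug forms when seminal vesicle proteins coagulate at mating, usually around the middle of the dark period, so it is already several hours old at the first check. Its exposed end then dries, shrinks and yellows, while enzymes in the tract loosen it until it falls out or is groomed away.

By then it has done its job in helping sperm transport, which is why losing it makes no difference to pregnancy. A rate of 85% with correctly staged embryos is good for timed matings.

Keep checking shortly after the lights come on, ideally within an hour or two, and count noon that day as embryonic day 0.5. A plug seen then counts even if it later disappears, so the second check can be dropped to save handling. A blunt probe, used gently, helps reveal deep plugs.

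To avoid using nonpregnant females, weigh them on the plug day and again before collection. A gain of about 2 g or more by days 8 to 10 is a good sign of pregnancy in mice.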